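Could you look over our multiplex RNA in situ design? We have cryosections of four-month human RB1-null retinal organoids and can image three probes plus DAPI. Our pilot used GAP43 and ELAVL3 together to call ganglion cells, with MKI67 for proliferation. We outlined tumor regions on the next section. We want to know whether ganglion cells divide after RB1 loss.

Replace one neuronal probe with CRX. Dividing cone precursors in these organoids can transcribe both GAP43 and ELAVL3, so requiring both may still select tumor cells, and a neighboring section cannot identify the cell you are scoring.

Hybridize ELAVL3, CRX and MKI67 together, and assign dots to individual cells through z-stacks. Calculate the MKI67-positive fraction among ELAVL3-positive, CRX-negative candidates only, listing ELAVL3-positive, CRX-positive cells separately as cone-like. This panel is unvalidated, so first confirm that CRX marks your tumor cells and spares control ganglion cells.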